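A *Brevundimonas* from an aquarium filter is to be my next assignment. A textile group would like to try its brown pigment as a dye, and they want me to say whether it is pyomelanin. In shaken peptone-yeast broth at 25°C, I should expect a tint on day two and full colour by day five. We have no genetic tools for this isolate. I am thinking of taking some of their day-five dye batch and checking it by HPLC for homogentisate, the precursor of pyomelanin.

I should grow my own flask and save supernatant every 8 h, from before any tint until the colour stops deepening. For each sample I'll note absorbance at 400 nm, then promptly add 100 µL of glacial acetic acid per mL, spin again and freeze at −20°C.

My reason comes from *Aeromonas media* WS. In shaken LB at 30°C, its homogentisate peaks after about a day and is undetectable a day later, before darkening has finished. That timing isn't established for my isolate, but if it behaves similarly, the dye batch would test negative even if it were full of pyomelanin.

I'll run the first tinted sample and the last one, together with a standard and a sample spiked with homogentisate before preparation. If only the early one is positive, the frozen series will show me where the peak lies. If the last is positive, day-five broth will do for detection. If both are blank, I'll confirm that the spike came through and then run every remaining tube before I answer the textile group.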